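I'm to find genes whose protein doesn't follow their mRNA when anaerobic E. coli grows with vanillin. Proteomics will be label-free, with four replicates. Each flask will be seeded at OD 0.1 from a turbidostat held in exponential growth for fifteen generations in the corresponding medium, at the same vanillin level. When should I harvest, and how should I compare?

Most people would worry about isobaric tags flattening the protein ratios, but we aren't using tags.

What catches my eye is that an early harvest contains much of the inoculum, and cells bring their past along. A yeast promoter that is strong on ethanol is weak when ethanol follows glucose exhaustion, possibly because protein synthesis is then limited.

For history to mislead me, though, it must differ from the test. An untreated stationary overnight can stock up on detoxification enzymes, even beyond its treated partner, and probably hide induction for a couple of doublings. My inocula will already be growing under test conditions, with any stationary protein diluted some thirty-thousandfold.

I'll harvest at OD 0.4, take RNA and protein together, compare fold changes as usual, and list reproducible mismatches as candidates for post-transcriptional regulation.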